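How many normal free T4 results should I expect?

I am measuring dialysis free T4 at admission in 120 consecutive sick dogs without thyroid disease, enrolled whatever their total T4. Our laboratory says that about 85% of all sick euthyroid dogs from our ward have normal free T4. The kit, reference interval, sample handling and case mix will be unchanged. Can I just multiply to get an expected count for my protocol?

Yes, expect about 0.85 × 120 = 102, give or take sampling variation. An overall rate misleads when you apply it to dogs selected for low total T4, because low free T4 is concentrated among them. In that subgroup, anything from roughly 40% to almost all may test normal, with unexplained disagreement between laboratories, so you would need to check local subgroup figures. You are enrolling regardless of total T4, however, and your rate comes from the same population under the same measurement conditions. It already matches your dogs, so put it in the protocol.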